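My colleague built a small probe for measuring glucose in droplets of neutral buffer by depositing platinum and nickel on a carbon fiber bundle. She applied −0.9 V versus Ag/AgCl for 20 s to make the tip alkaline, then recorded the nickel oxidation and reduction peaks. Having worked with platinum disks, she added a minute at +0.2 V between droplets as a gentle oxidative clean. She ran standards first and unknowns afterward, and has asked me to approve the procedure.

I would change the cleaning potential and repeat the measurements. Her choice treats platinum as the sensing metal, but on this tip it mainly produces hydroxide. Glucose reacts at NiOOH, and the likely foulant is gluconate clinging to oxidized nickel. Holds from 0 to +0.2 V aggravate the loss of response. Since her unknowns came last, they are probably underestimated.

After each return sweep, she should leave the tip in the same still droplet at −0.2 V for 60 s, then move to a fresh droplet and apply the next pulse. Simply deleting her cleaning step would be insufficient, because the response declines with the −0.9 V pulse alone. The mild hold needs to come first.

Support for this exact setting is narrow, so she should run her strongest standard repeatedly on separate probes, with holds around −0.2 V and without any. She should choose the most stable, looking at raw currents as well as any peak ratio, and then verify blanks and spike recovery. Anodic cleaning remains appropriate for her disks, where platinum itself oxidizes glucose.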